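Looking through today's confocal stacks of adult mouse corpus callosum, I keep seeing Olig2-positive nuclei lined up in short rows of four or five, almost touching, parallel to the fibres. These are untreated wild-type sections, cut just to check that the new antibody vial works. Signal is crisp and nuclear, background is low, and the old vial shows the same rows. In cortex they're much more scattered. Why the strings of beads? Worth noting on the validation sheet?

The rows are normal anatomy. These are interfascicular oligodendrocytes, which characteristically sit in short chains between bundles of axons in white matter. Tightly packed, parallel callosal fibres leave narrow lanes for cell bodies, so the nuclei line up along the tract. In cortex, oligodendrocyte lineage cells are less dense and the fibres run in many directions, hence the scatter.

It deserves one line on the sheet, because the expected distribution supports the antibody's specificity. I'll write: "Crisp nuclear Olig2 signal with low background in untreated adult wild-type mouse brain. Interfascicular rows in corpus callosum and scattered cells in cortex, as expected. Pattern matches previous vial. Pass." Alongside that go both lot numbers, the dilution, fixation, any antigen retrieval and the imaging settings.

Olig2 labels both precursors and mature oligodendrocytes, so I'll describe these as oligodendrocyte lineage cells, although most of those in the rows will be mature. An occasional Olig2-negative nucleus within a row is also expected, often an astrocyte, and some variation in brightness is normal because precursors tend to stain more strongly. If a later experiment needs the stages separated, CC1 or ASPA will mark mature cells and PDGFRα the precursors, but this vial check needs no further staining.

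I'll save a representative field from each region and each vial as a reference for the next lot, then put the new vial into use at the same dilution. For any future counts, I'll step through the optical sections with the nuclear counterstain, since closely spaced nuclei can merge in a maximum projection and be undercounted.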